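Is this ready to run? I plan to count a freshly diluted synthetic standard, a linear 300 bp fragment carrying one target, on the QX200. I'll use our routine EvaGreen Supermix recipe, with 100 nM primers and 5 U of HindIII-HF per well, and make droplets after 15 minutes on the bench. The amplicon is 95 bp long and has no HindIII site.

People usually ask whether the enzyme could destroy the target, but yours has no site for it. What caught my eye was an enzyme working in a borrowed buffer, below its normal temperature, where it may do much less than its label promises. Indeed, HindIII-HF barely cuts in this supermix during a bench setup.

That lowers a count when there is something that needs cutting, such as joined copies that would share a droplet or supercoiled circles that amplify poorly. Your standard has neither. Each molecule is already short and linear and carries one target, so it will be counted identically whether the enzyme works or not. Run the plate as written.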